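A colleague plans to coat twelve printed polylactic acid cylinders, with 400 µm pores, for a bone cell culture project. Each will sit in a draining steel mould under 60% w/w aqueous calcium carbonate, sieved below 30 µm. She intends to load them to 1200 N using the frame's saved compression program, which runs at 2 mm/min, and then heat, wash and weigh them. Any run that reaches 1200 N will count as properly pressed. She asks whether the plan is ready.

The saved speed needs changing. At 2 mm/min the frame will reach 1200 N and every run will pass her test, yet bench experience is that cylinders pressed so slowly come out sparsely coated. Uptake improves with speed up to about 100 mm/min and is flat beyond that. She should therefore program a single stroke at 100–200 mm/min, straight to the target force. The slurry only needs to lose some of its water.

The force also needs to suit her print. She should compress a spare to confirm that 1200 N lies below yield, and reduce it otherwise. Another spare will show whether the faster stroke overshoots, in which case a lower stop trigger is the first thing to try.

Success should be judged on the washed, dried cylinders. Mass gained divided by final mass should come to roughly 6–8%, and a cut cylinder should show particles in its interior.

The plan can go ahead with the speed reset to 150 mm/min and acceptance based on the coating itself.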